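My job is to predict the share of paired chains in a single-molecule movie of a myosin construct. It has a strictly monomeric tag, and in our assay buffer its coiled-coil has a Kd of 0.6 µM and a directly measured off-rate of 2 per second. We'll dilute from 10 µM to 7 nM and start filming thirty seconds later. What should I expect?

Extra pairing through the fluorophore is the obvious worry, but this tag doesn't self-associate.

We will be looking soon after a big dilution, so I should ask whether the sample could still resemble its stock. For that, pairs must live about as long as the handling takes, or longer. This is probably how freshly diluted full-length myosin X gives many runs despite a Kd that suggests almost none.

For our construct, though, the rate is known. A dimer lasts half a second on average, so thirty seconds is sixty lifetimes, and the excess will be gone before the first frame. The equilibrium calculation applies as it stands. I'll predict about 2% of chains in dimers, and a field made up almost entirely of monomers.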